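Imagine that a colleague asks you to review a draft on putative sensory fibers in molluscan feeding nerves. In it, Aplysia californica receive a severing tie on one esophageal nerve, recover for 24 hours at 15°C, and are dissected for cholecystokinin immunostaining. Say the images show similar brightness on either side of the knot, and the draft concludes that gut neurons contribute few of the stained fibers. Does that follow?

It does not. Experience with this preparation suggests that staining is unchanged at 24 hours and variable at 48, even though most of these fibers appear to come from the gut. The signal at three days is a decline on the ganglion side, which is disconnected from the gut cell bodies. The gut side shows no detectable accumulation.

Ask your colleague to drop the conclusion and repeat the surgery with three days of survival, comparing each side's mean intensity with the intact opposite nerve under identical imaging settings.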